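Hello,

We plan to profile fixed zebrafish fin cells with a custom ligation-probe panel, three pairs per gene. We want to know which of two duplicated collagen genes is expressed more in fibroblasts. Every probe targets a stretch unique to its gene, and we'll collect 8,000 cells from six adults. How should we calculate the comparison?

Hello,

Cross-reaction is the obvious concern with duplicates, but your unique targets address that.

They also mean that you're measuring each gene with different tools. When detection depends on recognising a sequence, some targets are consistently recovered better, and replication preserves the error. In plant transcript cloning, a minor form can win every time with one primer and lose with another, probably because the forms' leader sequences differ.

Your probes could pick the winner too. If one collagen has a single effective pair and the other has three, equal expression could look like a threefold difference.

In human 10x Flex data, probes for the same gene can be over a hundredfold apart. Your panel may behave similarly, so check before summing. Compute all six probe means across real cells, counting zeros, and divide each by its gene's best. Consider removing those under 0.2 and averaging the remainder in each cell. Compare that answer with the plain sums. Averaging doesn't give absolute abundance, so if the winner changes or the margin is small, confirm it with calibrated qPCR.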